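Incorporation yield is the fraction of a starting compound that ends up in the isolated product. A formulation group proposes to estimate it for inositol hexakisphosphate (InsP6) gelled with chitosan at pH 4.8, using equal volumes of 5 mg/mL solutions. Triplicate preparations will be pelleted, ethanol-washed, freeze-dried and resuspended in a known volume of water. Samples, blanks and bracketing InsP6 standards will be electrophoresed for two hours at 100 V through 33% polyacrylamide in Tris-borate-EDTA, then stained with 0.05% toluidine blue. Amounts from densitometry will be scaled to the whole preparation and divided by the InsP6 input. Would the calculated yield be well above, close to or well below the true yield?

The InsP6 is loaded as a complex with chitosan, whereas the standards are free InsP6. Only molecules released from the particles can enter a 33% gel and form a band, so any that stayed bound in the well would be missed, lowering the calculated yield.

Whether that happens depends on what holds the complex together. The cross-links are electrostatic, between InsP6 phosphates and protonated chitosan amines with a pKa of about 6.5. At pH 4.8, nearly all those amines are charged. In Tris-borate-EDTA, at about pH 8.3, only roughly 1–2% of free amines would be. Bound phosphate stabilises the charged form somewhat, but the large excess of buffer strips away most of the attraction, and the field continually removes released InsP6, preventing rebinding. Two hours is ample for such a small, highly charged molecule to leave the particles and migrate. The chitosan remains at the well and does not contribute to the toluidine blue band.

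The rest of the calculation is sound. Unincorporated InsP6 is largely discarded with the supernatant, and material lost during washing is properly excluded, because yield is defined by the isolated product. Bracketing standards calibrate the staining, and the known resuspension volume allows scaling to the whole preparation.

The calculated yield should therefore be **close to the true yield**, within the ordinary error of densitometry, roughly 10–20% of the value.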